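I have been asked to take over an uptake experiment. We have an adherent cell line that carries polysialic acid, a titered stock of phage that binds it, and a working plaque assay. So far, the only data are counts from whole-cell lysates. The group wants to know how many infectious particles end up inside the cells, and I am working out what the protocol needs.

Above all, I must compete off whatever is still bound outside, or I will count it as uptake. I'll apply 1 mg/mL soluble polysialic acid in fresh medium for three five-minute rounds at 37 °C, then wash away the released phage with five changes of PBS. Low pH is tempting, but it could damage my cells without clearing them, and protease would leave some phage infectious. Each run also needs identically handled cells that skip lysis. I'll subtract their titer from the lysate's, provided theirs is much smaller. Otherwise, I'll increase the competitor or add rounds.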